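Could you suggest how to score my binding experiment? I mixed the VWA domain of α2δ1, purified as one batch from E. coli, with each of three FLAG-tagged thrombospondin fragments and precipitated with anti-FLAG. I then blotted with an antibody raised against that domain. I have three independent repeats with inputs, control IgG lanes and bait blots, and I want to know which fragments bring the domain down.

Compare each precipitate with its IgG control using the antibody you already have. Subtract the control from the unsaturated band, normalize to captured bait, and call reproducible enrichment an association. Report no detectable association where enrichment is absent despite good capture.

Antibodies to separate epitopes matter for tissue α2δ1, where partners may bind differently glycosylated pools and one antibody can miss some of them. Your domain comes from a single unglycosylated bacterial preparation, so every fragment meets the same form and your existing blots are sufficient.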